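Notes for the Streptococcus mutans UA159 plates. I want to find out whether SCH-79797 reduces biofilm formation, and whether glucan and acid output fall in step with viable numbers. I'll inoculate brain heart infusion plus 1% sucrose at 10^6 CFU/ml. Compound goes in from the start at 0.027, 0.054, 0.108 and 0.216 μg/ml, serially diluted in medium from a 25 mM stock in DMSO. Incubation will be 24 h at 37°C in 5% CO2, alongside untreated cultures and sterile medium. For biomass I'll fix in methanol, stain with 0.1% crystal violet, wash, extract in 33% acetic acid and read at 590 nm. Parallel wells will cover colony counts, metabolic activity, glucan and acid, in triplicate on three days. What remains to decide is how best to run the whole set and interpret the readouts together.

Let's put the solvent arithmetic on the board first. A 25 mM stock is roughly 10 mg/ml, depending on the salt form, so reaching 0.216 μg/ml takes about a 50,000-fold dilution. That leaves around 0.002% DMSO in our top dose. Effects on growth or biofilm generally need something near the percent range, hundreds of times higher, so DMSO won't explain an effect and untreated cultures are a reasonable comparator.

Next, could the readouts drift apart for technical reasons? Sucrose-grown S. mutans forms glucan-bound clumps, and each clump gives one colony. If treatment loosens the matrix, better dispersal could hide a modest fall in numbers. We can keep that small with standardised scraping and mild sonication, checked under the microscope. Acid also has a ceiling, because cultures with quite different populations can reach a similar pH by 24 hours. That limits what endpoint pH tells us, but a short production assay gets around it.

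So we can go ahead with the design. We'll make intermediate dilutions, use one inoculum for all the parallel plates each day, fill the edge wells with medium, wash gently and subtract sterile blanks. Crystal violet extracts should be diluted if they exceed the reader's linear range. We'll count both biofilm and supernatant cells, measure water-insoluble glucan by anthrone after washing away medium sugars, and run the metabolic assay on washed biofilms. For acid, we'll record spent-medium pH and measure lactate from washed biofilms during a short incubation in buffered sugar.

Then we express each readout as a fraction of that day's untreated value and plot it against viable counts. If biomass, glucan, metabolism and acid fall together with counts, the compound is reducing biofilm mainly by limiting growth or survival, as we would expect from an antibacterial present from inoculation. If glucan or acid falls clearly further, especially at doses that spare total counts, we have evidence of an additional effect on that function. Either result concerns biofilm formation, since we aren't treating established biofilms.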